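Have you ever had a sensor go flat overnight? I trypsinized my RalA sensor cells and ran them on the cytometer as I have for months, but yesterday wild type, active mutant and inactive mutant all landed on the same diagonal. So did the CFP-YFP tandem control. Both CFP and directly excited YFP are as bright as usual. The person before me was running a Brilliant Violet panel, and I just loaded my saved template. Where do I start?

Start with the violet laser's filters. Your FRET filter or its dichroic was probably swapped for the Brilliant Violet panel, and a template can't restore those. A flat tandem with both fluorophores bright points to the instrument.

1. Compare the installed optics with your usual layout, typically about 530/30 behind a 505 longpass for FRET, and ask the previous user what moved.
2. If they match, check the active configuration, voltages and compensation against a good file, and confirm that FRET still uses the violet-excited detector.
3. Run CFP-only and tandem cells uncompensated. The tandem should sit clearly higher on FRET against CFP.

If they still overlap, ask the core to run QC beads. Once it works, rerun yesterday's samples and photograph the filter layout for next time.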